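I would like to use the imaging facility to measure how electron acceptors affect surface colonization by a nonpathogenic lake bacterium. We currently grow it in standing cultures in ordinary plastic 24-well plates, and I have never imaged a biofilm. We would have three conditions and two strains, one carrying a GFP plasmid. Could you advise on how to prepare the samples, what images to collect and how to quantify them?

I would use live confocal imaging, starting with a pilot of one strain with and without acceptor. First stain an existing plate with crystal violet and inspect the walls and bottom separately. An acceptor may act mainly on the oxygen-poor bottom, while a ring at the waterline can respond differently and will be missed when imaging the bottom.

1. Grow cultures in 24-well plates with #1.5 polymer coverslip bottoms, since ordinary plastic is too thick for high-resolution objectives. Check that attachment is comparable.
2. Inoculate 1 mL at OD600 0.05, and sample at about 6 hours and your usual endpoint. Run duplicate wells on three separate days, including sterile blanks.
3. Rinse twice gently with saline matched to your medium, keeping the surface wet.
4. Stain both strains with 5 µM SYTO 61 for 20 to 30 minutes. GFP needs oxygen to mature, so it could mislead here. Also include the plasmid-free parent, since a plasmid or its selection may change how much biofilm forms and where.
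5. On an inverted confocal, collect five stacks per well at predetermined positions, using a 40x water objective and 0.5 to 1 µm steps. Keep settings constant and avoid saturation.
6. Measure coverage, biovolume per area and thickness in BiofilmQ or COMSTAT with one thresholding method. Treat each independent culture as a replicate.

For sparse monolayers, widefield imaging and Fiji are enough. If growth is mainly at the waterline, add half-submerged upright coverslips, but keep imaging the bottom too. Send the facility your plate details before booking so they can confirm objective compatibility.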